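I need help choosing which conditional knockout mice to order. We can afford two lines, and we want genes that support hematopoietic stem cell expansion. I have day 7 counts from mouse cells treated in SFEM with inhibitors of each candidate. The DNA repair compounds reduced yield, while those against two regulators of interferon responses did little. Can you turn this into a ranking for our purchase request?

Hold the order until the two interferon regulators have had a fair test. SFEM contains albumin, and cells in it differentiate and secrete inflammatory cytokines that may cover for lost basal interferon signaling. Your ranking could discard real dependencies, and stronger dosing might not recover them.

Retest with each donor divided across vehicle and compounds in both SFEM and a low-inflammation medium. Make the latter from F-12, 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Set doses in PVA, and carry along a DNA repair compound as a positive control.

Divide absolute treated stem cell counts by matched vehicle counts, then test whether the log ratios differ between media within donors. Rank candidates with both columns visible. A compound that looks inert in SFEM can cost around half the yield in PVA, which could change your purchase.

Confirm any promoted candidate with a second inhibitor, and check target engagement because albumin could simply be binding drug. Neither medium establishes what dormant stem cells need in a mouse.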